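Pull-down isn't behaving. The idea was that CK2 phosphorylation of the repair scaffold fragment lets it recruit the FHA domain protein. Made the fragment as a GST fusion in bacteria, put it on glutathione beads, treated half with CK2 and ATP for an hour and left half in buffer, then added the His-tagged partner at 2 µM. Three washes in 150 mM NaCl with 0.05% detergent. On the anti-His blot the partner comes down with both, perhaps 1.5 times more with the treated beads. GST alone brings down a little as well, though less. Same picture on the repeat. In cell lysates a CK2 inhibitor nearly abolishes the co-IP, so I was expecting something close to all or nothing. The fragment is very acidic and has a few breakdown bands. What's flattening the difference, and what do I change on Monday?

Most likely, 2 µM partner is driving phosphate-independent binding. Acidic stretches can weakly mimic the phosphorylated motif on a basic FHA surface, and your mild washes preserve that. Incomplete phosphorylation comes next, with bead stickiness contributing a little.

On Monday I would do the following:

1. Check phosphorylation first, by Phos-tag or intact mass. Include the untreated bait, since protein can come out of E. coli already carrying some phosphate, which could raise your baseline if it sits on the FHA site. If phosphorylation by CK2 is poor, phosphorylate in solution with fresh CK2, 1 mM ATP and 10 mM magnesium for two hours at 30 °C, then bind to beads and wash out the kinase.
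2. Titrate the partner at 20, 100 and 500 nM against treated and untreated bait, at 150 and 300 mM NaCl. Use only 1 to 2 µg bait. If the untreated signal falls away first, you have your explanation and your conditions.
3. Block the beads with 1 mg/ml BSA, raise the detergent to 0.1%, and spin the partner hard before use. Elute with glutathione to leave bead-bound aggregates behind.
4. Run input dilutions, since a saturated blot also compresses differences, and check bait loading by Ponceau. The breakdown bands matter mainly if they dominate and lack the sites.

Once it works, confirm specificity by mutating the target threonine or the conserved FHA arginine. If well-phosphorylated bait still shows little preference, compare phosphorylated and unphosphorylated peptides by fluorescence polarisation. Competition in lysate can make a moderate affinity difference look all or nothing.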